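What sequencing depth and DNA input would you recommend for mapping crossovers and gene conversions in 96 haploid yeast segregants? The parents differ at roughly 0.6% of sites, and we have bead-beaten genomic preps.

Aim for 30× per segregant with paired 150 base reads, about 35 Gb in total. Crossovers alone need only 2 to 5×, but conversions often rest on one or two markers, which need confident calls.

1. Treat with RNase, clean up and quantify by Qubit. Bead-beaten DNA is fine if it runs mostly above a few kilobases.
2. Submit about 200 to 500 ng each at 10 ng/µL or more. Around 100 ng suits Illumina DNA Prep, and less works with extra PCR cycles.
3. Use unique dual indexes, and sequence both parents at 50× to exclude unreliable markers.

If these are 24 tetrads, keep their identities, because 3:1 segregation demonstrates conversion. With random spores, you can only infer conversions from short genotype switches and will miss those adjoining crossovers.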